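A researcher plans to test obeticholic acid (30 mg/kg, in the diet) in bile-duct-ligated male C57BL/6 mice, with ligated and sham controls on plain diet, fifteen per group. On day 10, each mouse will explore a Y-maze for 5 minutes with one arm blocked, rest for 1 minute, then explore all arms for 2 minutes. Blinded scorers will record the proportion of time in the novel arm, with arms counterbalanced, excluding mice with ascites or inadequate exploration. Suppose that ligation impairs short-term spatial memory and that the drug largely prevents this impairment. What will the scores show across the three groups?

This test relies on a mouse's preference for unfamiliar places. An animal that remembers the two arms it explored a minute earlier will favour the newly opened one. An animal that does not remember will divide its time about equally, spending roughly a third of its arm time in each.

Ligated mice are ill and often move less, so could the drug raise their scores simply by making them more active? For that to happen, movement would have to determine the share of time spent in the novel arm. The score is a proportion, so a slow mouse that remembers can still favour that arm, while a lively mouse that has forgotten just visits all three more often. The main exception would be a mouse that barely leaves its starting arm, and the exclusions for inadequate exploration and ascites remove such animals. Counterbalancing deals with preferences for a particular arm, and blinding protects the scoring. Activity differences are therefore unlikely to create or hide the pattern, and the scores should follow memory.

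Sham mice will show a clear preference for the novel arm, at roughly 45–55% of their time. Untreated ligated mice will score lower, towards the chance level of about 33%. Ligated mice given obeticholic acid will score clearly above the untreated ligated group and close to, or slightly below, the shams.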